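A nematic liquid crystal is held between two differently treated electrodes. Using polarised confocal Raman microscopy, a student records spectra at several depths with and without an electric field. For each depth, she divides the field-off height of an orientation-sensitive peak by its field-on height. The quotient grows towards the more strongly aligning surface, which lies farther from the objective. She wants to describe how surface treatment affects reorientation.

**1. Does the trend demonstrate an effect of the surfaces?**

It does not, even though anchoring offers a convincing story. Reorientation alters the refractive index that the light encounters, so the focus moves and changes shape. Collection changes differently at each depth, and that alone could produce most of her trend.

**2. What should she calculate?**

She should divide the sensitive intensity S by a polarisation-insensitive band N of the liquid crystal in the same spectrum, such as 625 cm⁻¹ for 5CB. She then compares R = (S_off/N_off)/(S_on/N_on) across depths. Because both bands share a sampled volume, this removes the optical multiplier N_off/N_on. She must confirm that N stays level as the polarisation is rotated on a uniformly aligned, untwisted cell.

**3. What may she then conclude?**

Differences in R that exceed the uncertainty, including the reference noise, support different reorientation. Differences that normalisation erases came from the optics. A flat profile still leaves room for a thin, unresolved anchored layer. If she has no valid reference, her quotients cannot settle the question.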